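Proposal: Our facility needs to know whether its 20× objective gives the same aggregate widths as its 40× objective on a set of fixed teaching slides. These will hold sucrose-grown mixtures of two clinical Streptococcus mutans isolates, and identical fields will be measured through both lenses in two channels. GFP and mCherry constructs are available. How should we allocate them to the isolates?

Review: Giving each isolate one reporter would entangle its biology with any effect of the construct. That matters when structure is attributed to the isolate, since an mCherry construct can, for reasons not understood, drive one S. mutans isolate into aggregates while another is unaffected.

It might happen on these slides too. But your comparison is between two measurements of the very same fixed object. Whatever produced an aggregate, its true width is identical under both lenses, so its origin cannot create a disagreement between them. You make no claim about the unlabeled isolates.

Put GFP in one and mCherry in the other, whichever way is convenient. Register the fields, measure the same aggregates through each objective, and report the paired differences for each channel.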